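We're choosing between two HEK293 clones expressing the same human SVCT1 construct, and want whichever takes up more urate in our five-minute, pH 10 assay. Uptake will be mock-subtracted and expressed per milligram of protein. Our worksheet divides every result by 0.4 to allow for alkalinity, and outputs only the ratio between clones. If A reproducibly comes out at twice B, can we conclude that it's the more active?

Different cell numbers would be the obvious objection, but normalising to protein covers that.

The divisor catches my eye, because it puts an assumed response to pH in place of a measured one. SVCT1, for reasons unknown, moves about as much urate in five minutes at pH 10 as at 7.4, so that adjustment would inflate an estimate of neutral uptake roughly two and a half times.

To mislead you, though, the factor has to survive into the number that you use. Your only output is A divided by B, and the 0.4 cancels exactly. Any other divisor would give the same answer. So yes, A would be twice as active in your assay. Run the comparison as planned and keep that clone.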